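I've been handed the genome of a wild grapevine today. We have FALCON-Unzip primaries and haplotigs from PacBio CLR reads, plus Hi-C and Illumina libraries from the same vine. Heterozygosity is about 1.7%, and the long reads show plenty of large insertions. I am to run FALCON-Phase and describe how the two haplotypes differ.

Those insertions worry me. Any at a haplotig's end won't align, and default mincing drops everything outside the aligned span. I could lose tens of megabases unnoticed and understate divergence. I'll make the placement script write zero and full length as every placed haplotig's start and end, letting the alignment still choose its location. Losses vary, so I'll run Merqury before and after, pooling both phases; the missing heterozygous k-mer peak should hardly grow. For differences, I'll align unzip-style haplotigs to the phased primaries, since pseudohaplotypes make regions without haplotigs look homozygous.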